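At first glance, I would have taken macrophages floating in sections of embryonic mouse brain for free-living cells. In life, most of these immune cells cling to the cavity walls. Processing knocks them loose, unless the slices are protected with agarose before staining.

Enzymes bound to mineral particles invite a similar mistake. After weak crosslinking they can still leach away, so the particles lose activity although the enzyme works. Both misreadings come from assuming that things stayed where they began.

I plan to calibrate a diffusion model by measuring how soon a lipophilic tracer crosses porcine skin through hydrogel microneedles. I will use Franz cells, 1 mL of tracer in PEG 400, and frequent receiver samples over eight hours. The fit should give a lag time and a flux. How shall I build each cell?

My model makes that same assumption about a lightly seated part that I am going to submerge. Liquid can unseat such parts while the readings keep coming. The array is my macrophage or enzyme, and if it lifts, its needles lose the skin water they need to swell. I would fit a falsely low flux and blame the tracer.

Encasing the array would block its supply, and a loose permeable weight can let it escape. I will clamp a rigid open grid into the cell, above the inserted array and a 0.5 mm spacer that allows swelling. Then I will flood the donor, start sampling by 15 minutes, and fit only runs that end with swollen, embedded needles.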